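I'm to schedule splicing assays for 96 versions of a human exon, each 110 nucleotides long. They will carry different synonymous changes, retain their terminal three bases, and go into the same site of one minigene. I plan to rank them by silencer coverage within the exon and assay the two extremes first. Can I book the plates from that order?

This resembles ranking objects by a raw level without regard to their surroundings. That misleads when surroundings differ: among genomic candidates, pseudo-exons in silencer-poor regions get undeserved credit, which is why scoring against each one's flanking introns works better.

But every version here will sit between the same two introns. Flank coverage is a single constant, so no version can benefit from a better neighbourhood. Taking a normalized difference from that constant couldn't reverse any pair in my list.

Exon-only coverage will do. I'll trim 3 nucleotides from each end, count every silencer-covered position once, sort by the covered fraction, and book the highest and lowest versions onto the first plate.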